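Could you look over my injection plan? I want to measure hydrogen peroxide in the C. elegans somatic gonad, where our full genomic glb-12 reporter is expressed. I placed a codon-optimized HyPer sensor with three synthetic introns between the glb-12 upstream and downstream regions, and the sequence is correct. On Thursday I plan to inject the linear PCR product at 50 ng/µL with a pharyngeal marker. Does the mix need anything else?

Yes, add the native glb-12 introns. Those flanks drive somatic gonad expression only when the native introns are present, and synthetic ones do not substitute. You need not reclone. Amplify three short products from genomic DNA, covering intron 1, introns 2 and 3 together, and intron 4. Purify them and add each to Thursday's mix at 2–6 ng/µL. They presumably join the same array as your sensor, although the mechanism is unproven. Compare several lines with your genomic reporter, and measure peroxide only in animals with clear somatic gonad fluorescence.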